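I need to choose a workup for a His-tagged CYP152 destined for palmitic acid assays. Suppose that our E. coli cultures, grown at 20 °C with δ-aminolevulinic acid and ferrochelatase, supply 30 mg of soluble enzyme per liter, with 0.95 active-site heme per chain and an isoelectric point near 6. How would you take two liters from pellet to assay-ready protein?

Whenever a host has to furnish a recombinant enzyme with a cofactor, I ask how much actually gets installed, since affinity purification recovers unfilled molecules too. Strongly expressed CYP152s can be only about half filled despite supplements. In that case, holding clarified lysate for 16 hours with 0.02 mg hemin per mg total protein brings them to roughly 75%.

The gain depends on having empty sites, however. At 0.95 heme per chain you have almost none, so an ordinary same-day purification is right.

Lyse in 50 mM sodium phosphate, 300 mM NaCl and 20 mM imidazole, pH 8.0. Clarify and load directly onto Ni-NTA, wash with 50 mM imidazole, and elute with 250 mM. Desalt into the same phosphate and salt at pH 7.5, and begin your assays.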